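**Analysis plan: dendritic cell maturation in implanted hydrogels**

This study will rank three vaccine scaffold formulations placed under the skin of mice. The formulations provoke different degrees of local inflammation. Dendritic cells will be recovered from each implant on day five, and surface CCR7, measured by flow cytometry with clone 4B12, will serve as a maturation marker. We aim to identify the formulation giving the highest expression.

Because bound CCL19 can block 4B12, direct staining could penalize chemokine-rich scaffolds. Each cold suspension will therefore be divided between a mock wash and a brief strip in ice-cold 0.2 M acetic acid with 0.5 M NaCl, then immediately neutralized, washed twice and stained alike. We will report both background-subtracted signals and test whether stripping alters the differences between formulations.

Existing evidence concerns T cells and is inconsistent. We will rank on stripped values only if a 15–60 second pilot restores staining on dendritic cells cold-loaded with CCL19 and leaves unloaded cells unharmed.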